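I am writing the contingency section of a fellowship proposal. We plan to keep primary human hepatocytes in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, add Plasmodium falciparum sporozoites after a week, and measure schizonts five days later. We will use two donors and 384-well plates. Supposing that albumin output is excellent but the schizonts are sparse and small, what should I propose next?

Reply: Your design adopts several interventions as a package, and checks that package by the sort of outcome it was built to deliver. Such a check can pass while a different outcome suffers. Nor can a package be judged by adding up its parts, since each acts on a system that the others have changed.

Albumin would tell you that the hepatocytes remain functional, and might persuade you that the medium is blameless. You would then spend the fellowship replacing donors or sporozoites. Yet this cocktail brings no improvement over its B27 base, and probably reduces schizont number and size. The evidence comes chiefly from one strain, and the mechanism is unsettled, so measure the penalty in your cells.

Propose rebuilding the medium one compound at a time, with the parasite as the judge. Three ingredients are useful alone despite the cocktail's poor showing, so neither their merits nor host differentiation can certify a mixture. To serum-free Williams' E plus B27, add either 0.5 µM IWP2 for size and maturation, 10 µM SB431542 for counts and maturation, or 5 µM DAPT for counts and size. Run the base and the full cocktail alongside, with the same donor and sporozoite batch. Image on days five and seven in at least three independent experiments, and adopt a combination only if it surpasses both the base and its best single member.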